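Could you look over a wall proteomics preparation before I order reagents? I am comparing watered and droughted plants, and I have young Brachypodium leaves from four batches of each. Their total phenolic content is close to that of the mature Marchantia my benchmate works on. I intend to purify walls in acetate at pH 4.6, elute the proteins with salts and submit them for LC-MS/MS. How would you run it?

Put your effort into washing the walls thoroughly and identically in both groups, because proteins carried over from inside the cells can crowd out the ones you want. Your standard buffer is suitable.

Your benchmate's material needs special handling. Mature Marchantia browns severely when broken in acid, even with DTT, so the reductant TCEP must be present from the start. Your leaves are Brachypodium, which extracts cleanly by the ordinary procedure. Total phenolics do not predict browning, so the similar reading gives you no reason to order TCEP.

1. Chill 5 mM sodium acetate, pH 4.6, containing 0.4 M sucrose and your customary polyvinylpolypyrrolidone, for which 1% is a common choice. Add protease inhibitors just before use.
2. Rinse and weigh the leaves, then blend them in plenty of buffer at 4°C until they are well disrupted. Process watered and droughted batches side by side.
3. Pellet the walls in a cold centrifuge and discard the liquid. Resuspend and spin in acetate with 0.6 M sucrose, and then with 1 M sucrose.
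4. Transfer the pellet to 25 µm mesh and rinse it extensively with plain acetate buffer, using the same generous volume each time.
5. Grind the walls in liquid nitrogen and freeze-dry the powder.
6. Extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, both in acetate. Pool the four extracts from each batch and desalt them.
7. Measure the protein, confirm that replicates give distinct, consistent SDS-PAGE bands, and digest equal amounts for LC-MS/MS.

Take some spare leaves through first to learn how much tissue you need. When the identifications arrive, annotate the predicted wall proteins before comparing treatments, since some intracellular proteins will remain. Describe the result as the salt-extractable wall proteome, because covalently bound proteins stay in the residue.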